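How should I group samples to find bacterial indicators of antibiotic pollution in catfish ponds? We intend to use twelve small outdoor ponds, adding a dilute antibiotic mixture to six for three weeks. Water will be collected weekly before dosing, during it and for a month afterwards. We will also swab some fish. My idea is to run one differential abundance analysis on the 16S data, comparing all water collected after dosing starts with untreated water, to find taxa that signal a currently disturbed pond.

First find out when the water is actually disturbed. In cool, rapidly flushed carp tanks, a low-dose shift can take two weeks to become clear. A week after dosing stops, the share of variation explained by treatment is down by about two thirds and the water is hard to tell from controls, yet particular taxa can stay depleted. Your ponds could run on quite a different schedule, and one pooled comparison would hide whichever schedule they follow.

1. Freeze filters from every week. Begin by sequencing baseline, the last dosing day and one week afterwards from all twelve ponds.

2. Subsample to equal read depth and calculate Bray–Curtis dissimilarity, which is the sum of absolute count differences between two samples divided by their combined total count.

3. For each date, compare treated-to-control distances with distances among control ponds. Run PERMANOVA, permuting whole ponds. With one sample per pond, the chance average of R² is 1/(12−1), or about 0.09.

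4. If the groups separate at the end of dosing, select candidate taxa from that date, and follow each against same-day controls. A taxon that stays low after the wider community converges is a poor marker of an ongoing community-wide shift.

5. Try labelling later water "recovering" where excess divergence or depleted taxa persist, and "no detectable disturbance" where it sits within the control range without them. Treat early samples as uncertain, and record dosing separately.

6. Sequence further dates to locate the onset, and later ones if differences persist.

7. Analyse swabs separately, using equal sample numbers for any comparison with water. Carp skin stays detectably different when the water barely does, so a significant swab result cannot assign a water label.

Build your initial indicator list from confirmed end-of-dosing water, and add other weeks only after checking them against their own controls.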